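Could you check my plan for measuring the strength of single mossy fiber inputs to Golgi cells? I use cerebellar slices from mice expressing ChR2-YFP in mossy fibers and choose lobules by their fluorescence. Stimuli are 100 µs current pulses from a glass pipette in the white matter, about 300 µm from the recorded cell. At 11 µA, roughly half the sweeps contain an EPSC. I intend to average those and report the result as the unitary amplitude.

Your plan is sound. Averaging threshold successes can mislead when a brief light pulse is aimed at the terminal itself. Weak photocurrent is thought to depolarize the terminal slowly and reduce calcium entry, giving late, miniature-sized events. Evidence for that effect is mixed, so anyone using light should check whether successes grow with pulse energy.

You, however, are stimulating the axon with a pipette, and ChR2 plays no part in triggering release. Whenever the axon fires, a fully formed spike reaches a resting terminal. Go ahead with ordinary electrical minimal stimulation.

1. Close the fluorescence shutter and let the recording settle. Monitor series resistance throughout, since drift changes the measured amplitude.
2. Raise the current in small increments from below threshold. Responses should appear abruptly, as expected when one axon begins to fire.
3. Settle at about 50% failures, which is 11 µA for this input. Collect 80–100 sweeps, spaced widely enough to avoid depression.
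4. Separate successes from failures with a fixed criterion based on baseline noise. Confirm that successes have a short, consistent latency and a similar shape.
5. Make the usual single-fiber check by raising the current slightly. Failures should become less frequent while success amplitude stays steady. If amplitude jumps, you have probably recruited another axon and should reposition the pipette.
6. Average the successes from step 3 and report that value as the unitary amplitude, stating that failures were excluded.
7. Report the failure rate separately. At threshold it includes sweeps in which the axon never fired, so it does not measure release probability.

Find the threshold afresh for each new input, because it depends on where the pipette sits relative to the axon. The amplitudes you obtain need no correction for having been collected near threshold.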